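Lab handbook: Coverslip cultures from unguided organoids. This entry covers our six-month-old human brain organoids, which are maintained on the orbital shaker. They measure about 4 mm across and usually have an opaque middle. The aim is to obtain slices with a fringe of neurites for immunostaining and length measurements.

The usual instinct is to section ahead and let the tissue recuperate for a week. Resist it, because slices left floating for days may never adhere.

1. **Leave organoids whole until plating day, and pick smaller ones.** Some core death is tolerable because the rim supplies the outgrowth.
2. **Prepare coverslips first, so slices never wait.** Apply 0.1 mg/mL poly-D-lysine overnight, rinse and dry. Coat with Matrigel for one hour at 37°C, then rinse with saline.
3. **Cut 200–250 µm sections in ice-cold buffered saline.** Embedding in 3% low-melt agarose supports the tissue.
4. **Plate after only 1–3 hours of incubator recovery.** This matters most, since freshness favours attachment.
5. **Keep rings with healthy edges.** A hole usually means that the dead core has dropped out. Transfer with a wide-bore tip to avoid tearing.
6. **Feed gently after two days.** If slices lift, review their waiting time before blaming the coating.
7. **Stain around day five.** Some outgrowth will be astrocytic.

The allowable delay is poorly documented, so check any longer hold against same-day sibling slices.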